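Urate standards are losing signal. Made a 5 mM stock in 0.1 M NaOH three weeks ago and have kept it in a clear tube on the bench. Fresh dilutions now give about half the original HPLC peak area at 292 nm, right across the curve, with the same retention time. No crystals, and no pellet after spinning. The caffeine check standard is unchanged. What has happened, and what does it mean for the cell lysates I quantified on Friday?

The urate in your stock has almost certainly degraded. It oxidises in strong alkali exposed to air, and three weeks at room temperature in the light is ample time. The products absorb little at 292 nm, so you see a smaller peak at the same retention time. The lack of a pellet and the steady caffeine signal argue against precipitation or an instrument fault.

What this means for Friday depends on the calibration you used:

- If you used standards diluted from this stock on or near Friday, your lysate concentrations are too high, by up to about twofold. The standards contained less urate than you assigned to them.
- If you used the curve recorded when the stock was fresh, the results should stand, provided the method and detector response were unchanged.
- Either way, fold differences within that run should hold, as long as the curve was linear with an intercept near zero.

To confirm, make a fresh 5 mM stock (8.4 mg of free uric acid in 10 mL of about 20 mM NaOH) and dilute it promptly into neutral buffer. A 50 µM dilution should read about 0.62 at 292 nm in a 1 cm quartz cuvette. Run old and new standards together, and expect the new ones to restore your original areas. If they don't, remake the mobile phase and check its pH, which affects urate absorbance much more than caffeine's.

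You can probably rescue Friday's data by recalculating the saved peak areas against the fresh curve, provided caffeine agrees between the two days. Don't simply halve the values, because the stock has continued to decay. If you have aliquots kept at -80°C, rerun a few as a check, but avoid leftovers from the autosampler.

From now on, make the alkaline stock on the day, keep it cold and dark, and check its absorbance before use. If your lysates were also prepared in NaOH and left standing, they may have lost urate too, and would need repeating with prompt neutralisation.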